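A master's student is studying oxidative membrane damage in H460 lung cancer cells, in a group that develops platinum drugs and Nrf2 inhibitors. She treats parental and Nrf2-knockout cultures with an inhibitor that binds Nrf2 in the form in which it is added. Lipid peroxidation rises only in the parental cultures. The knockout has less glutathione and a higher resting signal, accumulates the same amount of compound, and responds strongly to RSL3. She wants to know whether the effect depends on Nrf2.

**What is the natural first analysis?** Compare treated cells with vehicle within each genotype, showing baselines too. That is appropriate here.

**When would that comparison mislead?** It can mislead with a Pt(IV) prodrug, because losing Nrf2 may slow the reduction that frees the drug. Evidence varies between labs, so check release for such compounds. Her inhibitor is already active, leaving no activation step to impair.

**What can she conclude?** With equal accumulation and room for the signal to climb, the lost response supports Nrf2 dependence.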